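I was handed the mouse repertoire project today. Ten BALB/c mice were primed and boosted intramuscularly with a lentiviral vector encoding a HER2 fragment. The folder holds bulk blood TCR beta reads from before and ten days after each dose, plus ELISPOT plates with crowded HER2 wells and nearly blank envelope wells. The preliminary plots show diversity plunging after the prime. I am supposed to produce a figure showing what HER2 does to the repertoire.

My first impulse is to label the plunge as the HER2 response. But what would the particles have done without an insert? Empty vector can bring diversity down roughly tenfold too. Those blank wells only tell me that few cells made one cytokine against envelope peptides. Clones recognizing other particle proteins or producer-cell leftovers would still be in my reads.

So my main request is a new run with vaccine and empty vector side by side, produced alike and given at the same dose, by the same route, on the same days. I need both sequenced before and after each injection. I'll ask for buffer-only mice as well, since otherwise I can't tell whether a control drop reflects handling or time.

I'll downsample to a common depth, turn clonotype frequencies into D = exp(−Σ p ln p), and take log10(D_after/D_before) mouse by mouse. HER2 gets credit only for change beyond the empty vector's. If the groups tie, I mustn't call the vaccine a failure.

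Clone sizes may tell me more. I'll add up frequencies in four bins, cut at 0.01%, 0.1% and 1%, and see whether the largest clones take up more room after vaccine, relative to variation among mice. Then I'll look for V/J skews and shared clonotypes recurring only with HER2. Even inbred mice mostly expand their own clones, so I expect little overlap. The stability of clonotypes found in all baselines will be my rough bystander check.

Anything promising needs confirming in sequences from HER2 peptide–MHC multimer-sorted cells, including any apparent broadening after the boost. I'll also restimulate with the complete vector preparation, as a supplement to the sequenced controls.

The tenfold figure has little evidence behind it, so I'll rely on my own controls and remember that small groups can miss modest differences.

Today's caption will read: "Diversity decreased after immunization; contributions from HER2 and the vector preparation cannot be distinguished." ELISPOT gets its own panel, showing that a HER2 response exists.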